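Co-cultures of dendritic cells and T cells are used to rank adjuvants by the T cell division they promote. Some adjuvants instead suppress division, through both nitric oxide and prostaglandin E2. An effective nitric oxide inhibitor can then seem useless, since the prostaglandin continues to hold the cells back.

Pull-downs test whether an engineered plant immune receptor has changed partners. The old partner may stay attached after its recognition domain is replaced, because other parts of the receptor retain it. In both settings, an intervention that works appears to have failed because the readout has another source.

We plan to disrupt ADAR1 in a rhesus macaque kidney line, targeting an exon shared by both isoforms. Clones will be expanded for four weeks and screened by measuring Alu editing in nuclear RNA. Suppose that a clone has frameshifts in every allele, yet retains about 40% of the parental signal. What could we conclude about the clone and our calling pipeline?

This screen likewise judges one intervention by a shared output. ADAR1 is the blocked pathway or replaced domain, and ADAR2 may be supplying what remains. We could discard a good clone as leaky, or tighten a sound pipeline until it misses real edits.

Neither fault would follow from this result, because an ADAR1 knockout need not be editing-free. In human cells, ADAR2 can maintain almost half of clustered Alu editing, predominantly in the introns that nuclear preparations enrich. The evidence across labs is mixed, and in macaque cells it is only a suspicion. Check it as follows.

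1. Confirm loss of ADAR1 protein by immunoblot.
2. Delete ADAR2 in that clone, and sequence parent, single and double knockout together.
3. Recount the parental clusters in each, treating introns and untranslated regions separately. If ADAR2 is responsible, the remainder should drop to background.
4. Accept clusters reduced by at least 85% in the double knockout, and call false only those essentially unchanged there.
5. Report the single knockout's reduction as ADAR1 dependence.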